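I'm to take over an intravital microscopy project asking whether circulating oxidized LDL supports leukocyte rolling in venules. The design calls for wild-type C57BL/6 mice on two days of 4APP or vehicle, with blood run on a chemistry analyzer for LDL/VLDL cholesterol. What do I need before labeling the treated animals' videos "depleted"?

The analyzer can't justify that label. In these mice, 4APP halves LDL/VLDL cholesterol, yet isolated LDL shows nearly double the oxidation per unit of protein, implying little change in total oxidized LDL. Unchanged rolling could mislead me.

My first criterion to try is oxidized LDL per plasma volume, drug against vehicle. That needs equal volumes of antioxidant-protected plasma, identically diluted into the linear range, with apoB capture and E06 detection. If that signal drops clearly less than cholesterol, the analyzer overstates depletion. Until then, I'll label the videos "4APP-treated."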